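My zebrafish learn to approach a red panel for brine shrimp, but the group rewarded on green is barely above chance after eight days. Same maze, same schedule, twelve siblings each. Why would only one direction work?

Most likely they already prefer red, a common bias in zebrafish that orange brine shrimp may reinforce. The green group could be learning from a start below chance, while the red group may have learned little.

Compare day one with day eight, and give naive siblings an unrewarded choice with sides swapped. If they favour red, score improvement from baseline and train green for another week.

If naive fish choose evenly, green may stand out poorly against the maze, so try both panels on neutral grey at similar brightness. Also count rewards eaten, since early errors mean fewer pairings. A few forced green trials daily will close that gap.

If green still stalls, switch to horizontal versus vertical stripes. Either way, run probes without shrimp so odour cannot guide them.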